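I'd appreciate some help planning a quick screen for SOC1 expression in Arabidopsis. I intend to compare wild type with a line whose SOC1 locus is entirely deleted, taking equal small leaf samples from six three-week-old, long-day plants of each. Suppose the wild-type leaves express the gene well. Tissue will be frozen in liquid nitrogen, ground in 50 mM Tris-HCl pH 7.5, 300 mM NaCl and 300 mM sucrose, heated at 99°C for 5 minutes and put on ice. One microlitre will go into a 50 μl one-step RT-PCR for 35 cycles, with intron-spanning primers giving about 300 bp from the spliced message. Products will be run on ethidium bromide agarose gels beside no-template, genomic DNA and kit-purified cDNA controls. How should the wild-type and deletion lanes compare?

Your purified cDNA control differs from the leaf samples in two ways that matter: it needs no reverse transcription, and it has never met crude leaf extract. It can therefore work even when the samples fail. Losses would not cancel between genotypes either, because the deletion is blank regardless, so the question is whether enough wild-type RNA survives and gets copied.

RNA degradation is the main concern, since heating does not permanently inactivate every RNase. However, the tissue is frozen, heated briefly and then chilled, and you need only a stretch of about 300 bases intact. Five minutes of heating in this buffer, with no added magnesium, should leave many such stretches. A well-expressed message should supply very roughly thousands of copies or more per microlitre, so even a 90% loss should leave enough for 35 cycles. Heat promptly after grinding and use the extracts fresh.

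Inhibition is also unlikely to decide the result. The fiftyfold dilution leaves only 6 mM each of added NaCl and sucrose, and dilutes the leaf compounds equally. Genomic DNA will be present, but it cannot give the spliced-size product with these primers, and the deletion line has no SOC1 template of either kind.

You should see a band of about 300 bp in the wild-type lanes, matching the cDNA control, and no such band in the deletion lanes. Wild type may also show a larger genomic product if the primers flank an intron short enough to amplify, and the no-template lane should be blank. The screen should work as a presence-or-absence test, although band brightness will not measure expression. Amplifying a spliced housekeeping transcript from each extract would confirm that the blank deletion lanes contained usable RNA.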